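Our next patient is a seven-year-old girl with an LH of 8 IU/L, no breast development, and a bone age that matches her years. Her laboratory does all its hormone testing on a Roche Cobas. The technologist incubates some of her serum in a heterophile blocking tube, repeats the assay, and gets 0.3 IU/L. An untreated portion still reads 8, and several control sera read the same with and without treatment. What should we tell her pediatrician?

Before you trust a blocked result, ask which analyzer produced it. On the Beckman Access and DxI, these tubes can push LH up unpredictably, leaving most samples nearly alone while multiplying others many times over. The suspected cause, which remains unproven, is that mouse antibodies in the blocker interact with goat anti-mouse complexes on the assay particles.

But this girl's serum was measured on a Cobas. That assay uses streptavidin-coated particles, and the tubes ordinarily have little effect on its LH results. Her controls bear that out, so we can read the experiment in the usual way.

Divide treated by untreated. That is 0.3 over 8, or about 0.04, a fall of some 96 percent and far more than imprecision could explain. The untreated repeat stayed high, so the first result was no passing instrument error.

Tell the pediatrician that heterophile interference very likely caused the high LH, and that it should not be taken as evidence of early puberty. Then note the finding in her record, because other immunoassays may also be affected.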